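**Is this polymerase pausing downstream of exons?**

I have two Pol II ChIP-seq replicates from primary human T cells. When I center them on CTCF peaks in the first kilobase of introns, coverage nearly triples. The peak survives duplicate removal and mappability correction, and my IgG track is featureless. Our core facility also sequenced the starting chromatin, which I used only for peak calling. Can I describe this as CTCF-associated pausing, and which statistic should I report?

Plot that starting chromatin, your input, around the same sites before deciding. Input alone can climb two- to threefold at intronic CTCF sites, probably because accessible chromatin fragments and is recovered more readily. Neither of your corrections removes this, and a thin IgG library can miss it.

1. Check that the input comes from the same cells and protocol and has similar depth. A poor match makes everything below unreliable. Process all libraries alike, deduplicate each replicate before pooling, and count every read once at its midpoint.

2. Give each CTCF site an unbound partner in the same transcript, equally far from the corresponding splice site.

3. Sum reads across sites in each bin. Call the ChIP totals Ct and Cc for test and control, and the input totals It and Ic. Plot all four, widening bins if input is sparse.

4. Plot Ct/It and Cc/Ic, then calculate R = (Ct/It)/(Cc/Ic). This is your effect size, and library sizes cancel out of it.

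5. Run Fisher's exact test on [[Ct, It], [Cc, Ic]] per bin. For a local peak, also compare ChIP and input in a central window against two flanks of equal combined width.

6. Shuffle test and control labels repeatedly, keeping each site's ChIP and input together, until the fraction of bins with P < 0.01 settles. Use a stricter cutoff if it clearly exceeds 1%.

7. Check that Pol II enrichment at transcription start sites survives division by input. It should, although that does not prove antibody specificity.

If R is about one, write "no detectable enrichment beyond input." A few individual loci could still pause.

If R is higher, make sure an input dip isn't responsible, then seek independent confirmation, because ChIP can exceed input artifactually, especially at active promoters and highly transcribed genes. For pausing, you want a coincident sense-strand peak in T cell GRO-seq or similar data.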